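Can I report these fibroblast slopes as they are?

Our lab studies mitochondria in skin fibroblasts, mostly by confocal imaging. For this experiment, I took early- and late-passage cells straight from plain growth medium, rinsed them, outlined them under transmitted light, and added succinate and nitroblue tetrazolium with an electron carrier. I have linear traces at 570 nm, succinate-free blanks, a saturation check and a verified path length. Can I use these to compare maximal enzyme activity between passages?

Best answer: Yes, you can. Such rates become suspect when cells are loaded with MitoTracker Green beforehand, because it can depress succinate dehydrogenase activity despite washing and an artificial electron carrier. Your cells came from plain medium and were outlined by transmitted light, so that cause is absent.

Subtract the blank slope from each optical density slope per minute, then divide by (26,478 M⁻¹ cm⁻¹ × path length in cm). Compare the resulting formazan production rates between passages as usual, and describe them as enzyme capacity under your assay conditions.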